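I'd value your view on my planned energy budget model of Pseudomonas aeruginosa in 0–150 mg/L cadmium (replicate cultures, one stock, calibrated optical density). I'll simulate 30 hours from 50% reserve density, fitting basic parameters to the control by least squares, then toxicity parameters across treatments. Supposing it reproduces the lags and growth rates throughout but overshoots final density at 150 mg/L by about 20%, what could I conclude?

I first wonder what cadmium does besides poisoning cells. It can precipitate with medium phosphate and bind to cells or glass, lowering the dissolved dose. Vessel losses should be minor at 150 mg/L, while precipitate would add turbidity and tend to shrink the model's overshoot. Substantial precipitation would mainly make my toxicity parameters specific to this medium.

Cadmium could also change cell size or clumping, and hence what the optical density calibration means. I would need about a sixth less signal per unit biomass, confined to the top dose. That is possible, though good fits elsewhere give me little reason to favour it, and one endpoint protein or dry mass measurement would check it.

The assumed 50% reserve could trade off against lag parameters, but a shared inoculum makes it a common assumption, and its reserves contribute little to final biomass.

I would conclude that one parameter set describes cadmium's effects on lag and growth rate across this range, but overpredicts 30-hour density at the highest dose. That is a useful fit with a stated limit. An unmodelled cost or accumulating damage is a reasonable hypothesis for the shortfall, although these fitted curves cannot identify the mechanism or count as independent validation.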